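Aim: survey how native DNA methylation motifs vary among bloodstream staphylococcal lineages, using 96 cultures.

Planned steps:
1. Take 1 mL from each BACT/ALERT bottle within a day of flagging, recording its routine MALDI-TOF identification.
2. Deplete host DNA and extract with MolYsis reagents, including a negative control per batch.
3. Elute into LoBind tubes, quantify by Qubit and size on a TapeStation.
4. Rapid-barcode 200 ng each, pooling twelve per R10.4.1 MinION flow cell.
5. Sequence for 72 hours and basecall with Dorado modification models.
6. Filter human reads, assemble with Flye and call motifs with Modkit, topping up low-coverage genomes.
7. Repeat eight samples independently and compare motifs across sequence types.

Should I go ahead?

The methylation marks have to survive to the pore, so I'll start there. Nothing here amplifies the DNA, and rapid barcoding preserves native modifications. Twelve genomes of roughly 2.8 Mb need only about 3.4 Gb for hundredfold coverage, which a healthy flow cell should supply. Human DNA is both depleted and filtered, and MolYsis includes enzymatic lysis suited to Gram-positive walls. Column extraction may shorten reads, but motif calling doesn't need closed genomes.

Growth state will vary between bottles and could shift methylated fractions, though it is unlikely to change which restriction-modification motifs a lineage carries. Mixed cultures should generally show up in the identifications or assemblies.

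Why remove human DNA twice, though? The filter already protects the analysis, so MolYsis only buys sequencing capacity. If the host fraction is h, perfect depletion multiplies microbial yield by 1/(1−h). That is valuable in uncultured blood, where nearly everything is human, but these bacteria have multiplied until the bottle flagged. The step is worthwhile only if h is still high and the treated DNA sequences just as well.

Reasoning can't supply either fact, and the answers come from a small amount of experimental data on blood cultures. Only about a third of the sequence from untreated broth is human, so there is little to gain. Depleted extracts, including those from MolYsis, can be impure enough to kill pores quickly, and bead cleanup doesn't reliably rescue them. Carryover is suspected but unproven, and not every laboratory has trouble. Here, Qubit and TapeStation would miss the impurity, twelve genomes would fail together, and top-ups would use the same bad extracts.

I'd skip host depletion, including any preliminary spin to remove blood cells, and extract the broth directly with an inhibitor-removal kit such as BiOstic Bacteremia. I'd pool only extracts with A260/230 of 2.2 or more, watching pore survival on the first flow cell before processing the rest.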